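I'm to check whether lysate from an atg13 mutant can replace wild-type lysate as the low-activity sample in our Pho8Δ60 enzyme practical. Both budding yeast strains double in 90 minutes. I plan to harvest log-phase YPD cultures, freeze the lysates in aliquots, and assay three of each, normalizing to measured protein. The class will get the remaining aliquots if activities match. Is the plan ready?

Uneven cell breakage is the obvious worry, but normalizing to extracted protein covers that. What catches my eye is a single reading from a pool with both inflow and outflow, since its size can't reveal either rate. Paired astrocytes in mouse cortex stay plentiful after division wanes, probably because they part slowly. Conversely, growth probably dilutes activated Pho8Δ60 enough to hide constitutive autophagy, so calling this mutant inactive would require four to eight hours of arrest in 200 mM hydroxyurea.

But I'm making no claim about autophagic rate. I need the activity in these very lysates, and whatever dilution occurred is equally present in the students' tubes. I'll harvest the growing cultures as planned, compare activity per milligram, and hand out the mutant aliquots if they match.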